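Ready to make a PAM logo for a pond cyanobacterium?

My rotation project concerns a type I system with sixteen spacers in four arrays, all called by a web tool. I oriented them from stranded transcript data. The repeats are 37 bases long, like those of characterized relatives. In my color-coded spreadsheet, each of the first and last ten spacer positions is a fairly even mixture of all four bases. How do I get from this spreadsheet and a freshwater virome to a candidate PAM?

The standard route is to search with the spacers as called and read the flanks, and its weakness is that it trusts the tool's boundaries. In small arrays, a stretch of repeat sometimes ends up in every spacer, which costs real hits and can conceal the PAM. That would show as a block of nearly uniform columns at one edge of your spreadsheet. Your columns are mixed at both edges and your repeats are full length, so take the standard route without trimming.

Run a short-query nucleotide search against the virome and drop anything that is itself a CRISPR array. Stretch each alignment to cover the entire spacer before applying a cutoff, such as three mismatches. From the strand that reads like the spacer, collect ten bases upstream and ten downstream. Merge duplicate targets and draw one logo per side.

A type I PAM should touch the target's 5′ end and recur with several different spacers. A signal on the opposite side suggests a flipped strand. Call the result a prediction until someone tests interference.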